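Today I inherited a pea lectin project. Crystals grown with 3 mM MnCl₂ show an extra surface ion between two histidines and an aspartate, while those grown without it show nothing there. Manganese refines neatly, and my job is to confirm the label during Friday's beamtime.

An anomalous peak sums all the metals sharing a site, and each contribution jumps only at its own edge. Confirming manganese therefore cannot exclude stray zinc, which could dominate despite the dependence on MnCl₂. I will collect at 6.50 and 6.60 keV for manganese and 9.60 and 9.70 keV for zinc on one crystal, and bracket any other metal that fluorescence reveals. After scaling the peaks to sulfur, I will read jumps at two edges as a mixture. I can write manganese alone only if good data show no competing jump.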